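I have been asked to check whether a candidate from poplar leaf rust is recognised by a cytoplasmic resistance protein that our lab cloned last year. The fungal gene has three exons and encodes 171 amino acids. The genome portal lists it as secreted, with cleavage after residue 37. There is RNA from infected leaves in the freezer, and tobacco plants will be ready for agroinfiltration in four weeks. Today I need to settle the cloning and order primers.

My first thought was to amplify from residue 38 onward, but that stakes the answer on an unusually long prediction. If it overshoots, I could remove part of the protein needed for stability or recognition. The leaf would stay green even though a construct a few residues longer might kill the patch. I cannot simply rely on the whole protein either, because a retained signal peptide prevents recognition of some effectors. I need both, with several cuts between them.

First, I will make cDNA and clone the complete spliced coding sequence, including its own start and stop codons. That gives me a template for everything else.

Second, I will compare two cleavage predictors and add a construct for any new site they suggest. Even if they agree, 37 is far enough above 30 for me to remain doubtful.

Third, I will build the full-length version and deletions of 20, 26, 31 and 37 residues. A deletion of k residues begins at coding nucleotide 3k + 1, so the truncation primers begin at 61, 79, 94 and 112, each preceded by a new start codon. One reverse primer covers the native stop. If time runs short, the full-length version and the 26-residue deletion come first.

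Fourth, I will put them all in the same vector and infiltrate each with and without the resistance gene, alongside a pair known to cause necrosis. I will then repeat the experiment.

Any version that consistently causes resistance-gene-dependent necrosis is evidence of recognition. An active full-length protein beside an inactive 37-residue deletion would suggest that I cut too much. Negatives should be retested in resistant and susceptible poplar if feasible, since tobacco may miss a weak response.

The spacing has only a little evidence behind it, so I may need to adjust it. Nor will an active deletion tell me where the fungus naturally cleaves the protein.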